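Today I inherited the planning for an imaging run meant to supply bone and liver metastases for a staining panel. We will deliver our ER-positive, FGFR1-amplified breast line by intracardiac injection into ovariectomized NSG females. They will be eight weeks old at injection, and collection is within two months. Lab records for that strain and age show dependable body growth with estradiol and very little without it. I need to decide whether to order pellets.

Can I rely on those records? I would hesitate if the recipients were over a year old, because aged hosts can sustain widespread ER-positive metastases without added hormone, even after losing their ovaries. These mice start at eight weeks and will still be young at collection, just like the animals behind our records. The known estradiol requirement therefore applies. I will order the pellets, implant them before injection according to our protocol, and calculate animal numbers from our existing supplemented take rate. Weekly imaging and our normal humane endpoints will do.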